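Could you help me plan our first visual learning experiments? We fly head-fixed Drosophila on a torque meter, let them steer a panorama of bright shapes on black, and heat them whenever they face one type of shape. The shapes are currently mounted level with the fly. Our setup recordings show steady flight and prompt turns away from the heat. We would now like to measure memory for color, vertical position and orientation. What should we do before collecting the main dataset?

Raise the shapes first. On black, patterns at or below eye level can leave almost no memory, although flies still distinguish them and escape the heat. Your setup recordings therefore cannot validate the layout.

Center the color patterns 20° above the eye's equator. For bars differing in vertical position, put the pair's average elevation at +10°. Try +20° for orientation, where the evidence is only suggestive. Height above the eye is R × tan(elevation) in a cylinder of radius R, which gives 0.176R for +10° and 0.364R for +20°.

Next, level every head under a scaled eyepiece, holding the clamp as it sits in the rig. A head pitched up 20° brings a frontal pattern at +20° back to the equator.

These angles are starting values from one strain and apparatus. Pilot −20° to +30° in 10° steps with separate flies, scoring (safe time − punished time)/total time with the heat off. Compare elevations with a Kruskal-Wallis test, and confirm your choice in fresh flies.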